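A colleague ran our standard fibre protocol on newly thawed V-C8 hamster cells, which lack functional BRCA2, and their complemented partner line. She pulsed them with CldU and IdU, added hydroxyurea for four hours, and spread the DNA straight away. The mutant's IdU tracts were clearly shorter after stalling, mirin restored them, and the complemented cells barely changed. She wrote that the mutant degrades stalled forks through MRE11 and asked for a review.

Her reading is sound, and the preparation suits these cells.

The concern with undigested spreads is that they can overlook degradation confined to one strand of a reversed fork. The other labelled strand still binds antibody, so the fibre appears intact. This seems to occur when RAD52 is inhibited, and it is worth suspecting whenever nascent single-stranded DNA rises while tracts keep their length. In those circumstances, permeabilised cells should be treated with S1 nuclease before spreading.

Here the defect is in BRCA2, whose absence allows both nascent strands to be lost. The label itself disappears, which is why she could see shortening directly. Rescue by mirin supports the involvement of MRE11, and the complemented line ties the effect to BRCA2. Adding a digestion is unnecessary for this conclusion.

She should finish the analysis in the normal way, scoring dual-labelled fibres blind and comparing each line with its own unstalled control. The figure should show the medians from independent repeats, with the mirin condition alongside. Her conclusion can stay as written.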